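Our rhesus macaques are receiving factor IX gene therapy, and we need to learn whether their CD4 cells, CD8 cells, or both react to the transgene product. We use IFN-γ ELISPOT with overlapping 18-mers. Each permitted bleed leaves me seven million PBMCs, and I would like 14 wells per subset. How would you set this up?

Capture CD8 cells from the whole bleed with macaque-reactive anti-CD8 beads, because two separate depletions would halve your wells. Spread each fraction across 14 wells, leaving the beads attached and adding no presenting cells. Human CD8 cells handled this way roughly match CD4-depleted PBMCs. Use 3.3 µg/ml per peptide for bound cells and 0.33 µg/ml for the unbound CD4 fraction. Limited evidence suggests that either bead capture or the higher dose costs CD4 cells about two thirds of their spots. For macaques, first titrate both fractions and compare bound cells against CD4-depleted PBMCs in known responders.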